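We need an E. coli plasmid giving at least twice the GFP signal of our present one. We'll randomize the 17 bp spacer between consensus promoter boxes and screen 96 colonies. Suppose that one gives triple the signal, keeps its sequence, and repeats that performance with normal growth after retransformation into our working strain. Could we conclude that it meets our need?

Your screen samples a mixture after cloning, which can remove some sequences and leave others overrepresented. That misleads when the recovered members are taken to speak for the starting pool. With near-optimal promoters, most variants may never form colonies, even under weak translation, leaving a false ceiling and extra motifs that soften transcription. Claims about range or sequence rules therefore need yield and composition comparisons with low-activity and promoterless libraries.

Your claim, though, concerns one plasmid that you would have in hand. Stronger variants may well be lost, but their loss cannot change its measured signal, and triple exceeds your requirement.

So yes, you could. Run the screen as planned, with no additional libraries, report the signal relative to your present plasmid, and freeze a stock of the verified clone.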